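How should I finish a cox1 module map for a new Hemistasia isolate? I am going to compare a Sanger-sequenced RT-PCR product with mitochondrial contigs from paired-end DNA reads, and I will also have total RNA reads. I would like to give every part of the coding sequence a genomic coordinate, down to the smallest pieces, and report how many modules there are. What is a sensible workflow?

Most people would run BLAST, then search for the leftovers with a smaller word size and call them mini-modules. But tiny queries match by chance, and BLAST penalises the clustered A-to-I and C-to-U edits that often lie near diplonemid junctions. Some supposed mini-modules in H. phaeocysticola cox1 fit right beside a neighbour when those changes are tolerated, which suggests that they are edited module ends.

Look there first. With everything in transcript orientation, extend the upstream alignment forwards and the downstream one backwards. Permit DNA A to read as cDNA G and DNA C as cDNA T, plus up to about 50 Ts for uridines appended upstream. Repeat on many shuffled flanks, and merge only if the true flank does clearly better. Check the DNA reads for variants before calling any edits.

For a stretch of just several bases, look for unspliced precursors in your RNA reads. An edited copy between the module body and its untrimmed flank supports extension, though finding none tells you nothing.

Search all contigs and raw DNA reads just as tolerantly for whatever remains, and count a new module when it has a unique locus and a precursor of its own.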